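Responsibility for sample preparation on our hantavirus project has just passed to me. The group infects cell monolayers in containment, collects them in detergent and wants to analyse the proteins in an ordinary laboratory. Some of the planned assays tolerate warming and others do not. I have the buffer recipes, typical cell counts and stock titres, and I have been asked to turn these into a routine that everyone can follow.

My first instinct is to reach for the strongest denaturant and check it against a stock. Both halves of that are unreliable. SDS can cut free hantavirus by around four logs, yet infected monolayers can remain infectious after 30 minutes in 1% SDS at room temperature. Viscous lysate might shelter virus, or there might be too little detergent per cell, but those are guesses. Above all, I must test the material we will actually carry out.

First, I'll choose 0.5% NP-40 for 30 minutes for unheated work, since it can leave no detectable virus despite being mild. I cannot swap in Triton. Where an assay allows heat, I'll add it and validate that version separately.

Second, I'll apply each finished buffer to replicate monolayers infected with our own virus, pairing the highest cell count with the smallest volume anyone will use. A parallel infected sample gets saline.

Third, all samples will go through dilution and 100-kDa ultrafiltration twice. Because micelles may linger, I'll also process an uninfected lysate and spike it with a little virus afterwards. Unless that spike and the saline sample both grow, my negatives mean nothing.

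Fourth, the retained fractions will spend at least 7–9 days on fresh cells, ideally followed by more passages. I'll read the supernatants by immunostained plaque assay, since I can't count on seeing cell damage.

Fifth, I'll record pass or fail, with a single positive treated replicate meaning failure. The final titre reflects regrowth, so I won't calculate killing from it.

The case for NP-40 is thin and limited by assay sensitivity, and I trust it less than the warning about SDS. Our routine will state exactly which conditions passed, exclude tissues and untested mixtures, and take effect only after biosafety approval.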